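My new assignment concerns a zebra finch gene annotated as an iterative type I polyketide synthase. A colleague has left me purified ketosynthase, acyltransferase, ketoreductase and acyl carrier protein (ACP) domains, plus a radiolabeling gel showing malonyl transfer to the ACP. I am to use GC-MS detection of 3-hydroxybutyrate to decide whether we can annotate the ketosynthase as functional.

That gel cannot promise condensation, because an excised ACP may load normally yet yield nothing with its own active ketosynthase. My first assay will therefore compare it with naturally free-standing *E. coli* ACP, each at 100 µM holo protein. This swap can succeed where adjusting linkers and conditions fails, though its generality is uncertain. I will verify loading of both carriers and ketosynthase priming. Ketosynthase-dependent product with either carrier supports the annotation. If both fail, I will check the reductase, suspect the ketosynthase fragment too, and try the intact enzyme.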